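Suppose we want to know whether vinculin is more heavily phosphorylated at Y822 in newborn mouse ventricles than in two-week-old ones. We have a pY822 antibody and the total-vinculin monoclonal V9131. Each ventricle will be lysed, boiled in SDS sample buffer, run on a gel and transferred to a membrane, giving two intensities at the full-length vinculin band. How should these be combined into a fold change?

Let N be the amount of vinculin in a band and f its phosphorylated fraction. Within the linear range, the phospho-signal is P = afN and the total signal is T = bN, where a and b are detection constants. Thus P/T = (a/b)f.

This requires both antibodies to report on the same pool. That cannot be assumed in fixed sections of developing heart, where pY822 marks mainly cytoplasmic puncta and the monoclonal marks adhesions. Here, however, both probe one denatured band, and a/b cancels between lanes. Normalize as usual, dividing the mean newborn P/T by the mean two-week P/T from the same membrane.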